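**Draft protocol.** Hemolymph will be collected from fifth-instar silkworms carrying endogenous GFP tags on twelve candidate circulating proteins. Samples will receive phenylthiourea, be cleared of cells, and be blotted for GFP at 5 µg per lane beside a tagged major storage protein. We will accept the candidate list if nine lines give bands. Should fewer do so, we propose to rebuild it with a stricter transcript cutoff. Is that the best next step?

**Comments.** The pass mark presumes that true candidates will nearly always register. Where nobody has measured that, a fixed threshold may be out of reach even for a faultless set, because each miss is scored as a wrong entry.

Nine of twelve requires roughly 75% sensitivity, which a major storage protein cannot demonstrate. In Drosophila, on slender evidence, such blots can find half or fewer of real circulating proteins, probably owing to tag effects, processing and background. If silkworms are similar, you could discard a sound list. Nor is expression an established guide to which proteins vanish. Before rebuilding, check the assay:

1. Obtain at least five known silkworm hemolymph proteins with comparable tags, varied in abundance, size and processing.
2. Blot them alongside the candidates, adding untagged and intracellular GFP animals.
3. Accept only reproducible bands of the expected size that are absent from untagged animals and exceed leakage. Mark everything else inconclusive, regardless of transcript level.
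4. Divide known proteins detected by all those tested, and attach a 95% Wilson interval.
5. Replace the target of nine with twelve times this fraction. Reconsider the list if it falls far short and the controls are well matched.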